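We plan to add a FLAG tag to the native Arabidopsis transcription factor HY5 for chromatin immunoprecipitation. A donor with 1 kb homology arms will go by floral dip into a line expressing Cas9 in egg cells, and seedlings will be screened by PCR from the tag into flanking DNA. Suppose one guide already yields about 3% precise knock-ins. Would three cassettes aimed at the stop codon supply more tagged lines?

Start from what makes a band. An insertion has two ends, and one can join by homologous repair while the other joins by end joining, bringing extra T-DNA.

Among N transformants, let P carry a precise allele and Q have the tested junction without a precise allele. Junction PCR measures (P + Q)/N, whereas usable yield is P/N. The first can therefore stay high while the second falls.

That is what happens at Arabidopsis ROS1, where one guide is already efficient: three or four cassettes, identical or different, lower precise yield severalfold while junction positives remain plentiful.

To isolate P, take the junction positives and amplify with primers outside both homology arms. Count only the correct full-length allele, and divide by all transformants screened.

Because the decline is known from one locus and labs get differing results, measure P/N at HY5. Transform one-cassette and three-cassette versions in parallel with the same donor and Cas9 line. Begin with several hundred first-generation plants each, more if precise events fall below a few percent. Make the tagged lines with one cassette unless three gives the higher P/N.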